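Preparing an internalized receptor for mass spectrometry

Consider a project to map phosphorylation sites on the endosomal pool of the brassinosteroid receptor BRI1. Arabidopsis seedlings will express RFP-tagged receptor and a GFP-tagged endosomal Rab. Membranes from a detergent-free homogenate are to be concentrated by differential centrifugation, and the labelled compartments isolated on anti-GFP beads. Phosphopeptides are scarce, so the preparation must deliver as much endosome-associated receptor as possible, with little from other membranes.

The most consequential choice is which pellet goes onto the beads. The small size of transport vesicles encourages workers to discard everything that sediments before 100,000 × g, yet this can remove the best source of cargo. In Nicotiana benthamiana infected with Phytophthora infestans, tagged RXLR effectors co-purify with clathrin or Ara6 largely from the 30,000 × g pellet and only faintly from the 100,000 × g pellet collected afterwards. Both crude pellets contain bait and effector, so the difference emerges only on capture. A receptor in Arabidopsis will not necessarily favour the same fraction, and the preparation should therefore begin with a pilot.

1. Filter one cold homogenate. Centrifuge it for 10 min at 1,000 × g and then for 40 min at 16,000 × g, retaining the supernatant each time.
2. Centrifuge for 1 h at 30,000 × g. Resuspend this pellet without detergent and hold it on ice.
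3. Centrifuge the remaining liquid for 1 h at 100,000 × g and resuspend that pellet separately.
4. Pre-clear each suspension for 1 h with 20 μL of control beads. Incubate each overnight at 4 °C with 20 μL of anti-GFP beads, then wash and elute.
5. Load eluates from equal seedling masses on a single gel. Probe for BRI1, the Rab bait and an endoplasmic reticulum marker.
6. Check Golgi and chloroplast markers too, and take an extracellular RFP fusion through the procedure as a negative control.

Phosphatase and protease inhibitors should be present throughout. The endoplasmic reticulum marker deserves particular attention, since newly made receptor passes through that compartment and would confuse a map of the internalized pool.

For the phosphorylation analysis, scale up the fraction whose eluate contains more BRI1 without that marker. If both are clean and similarly productive, scale up both.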